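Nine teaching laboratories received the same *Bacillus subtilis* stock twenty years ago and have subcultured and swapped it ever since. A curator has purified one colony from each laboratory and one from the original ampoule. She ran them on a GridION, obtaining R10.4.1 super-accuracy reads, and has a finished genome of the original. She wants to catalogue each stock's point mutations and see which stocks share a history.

**1. How do these data arise, and where can they mislead?**

Stocks gain occasional mutations and hand them to their descendants. Sequencing adds noise, which a caller must separate from those changes. Clair3 sometimes classes a strongly supported mutation as heterozygous, for unclear reasons, and its `--haploid_precise` setting then omits it. If this affects one of two sister stocks, they seem to differ. If it affects every stock with the mutation, their shared branch may disappear, even after all reported positions are rechecked. Letting every heterozygous call through would add many more false mutations than true ones.

**2. How should she build the catalogue?**

Above all, she needs a second caller to nominate positions. With about 100× per stock, she maps to the original genome and runs Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. She then gives the same alignments to BCFtools or PACU.

She filters the outputs separately, beginning around 0.8 allele frequency and choosing quality thresholds from each caller's scores. Next she combines positions from both callers and all ten samples and counts bases at each one in every sample. Anything without a clear majority on both strands becomes N.

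For disputed positions, she repeats Clair3 without haploid mode, rescuing heterozygous calls only if the second caller and read counts concur. She leaves uniquely mapped repeats of normal depth unmasked, as masking would waste resolvable mutations. If recombination is plausible, she runs Gubbins on both call sets and compares what it excludes.

**3. How far can she trust the history?**

She should compare actual alleles, since equal totals can conceal different mutations, and regard branches that conflict between the callers' trees as unsettled. Mapping is her default, but polished assemblies sometimes do better and should be consulted for marginal groups. Pooling and rescue are not formally tested, and shared reads carry shared errors, so she should validate both routes with Illumina data from a few stocks.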